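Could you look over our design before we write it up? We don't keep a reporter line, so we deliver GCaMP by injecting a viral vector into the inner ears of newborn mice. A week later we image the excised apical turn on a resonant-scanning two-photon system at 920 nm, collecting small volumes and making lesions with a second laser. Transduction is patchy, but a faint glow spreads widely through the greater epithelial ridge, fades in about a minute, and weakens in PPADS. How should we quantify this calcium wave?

Your uninjected littermates are the place to begin. Injured cochlear epithelium can glow under two-photon excitation with no sensor present, and that glow shares both the minute-long course and the PPADS sensitivity you describe. Viral delivery and faster scanning do not rule it out.

Lesion several uninjected cochleas, since it appears only some of the time. Keep age, turn, imaging planes, power, gain and lesion size identical. Avoid using the opposite ear, which the vector can reach.

Give each cochlea, injected or not, one lesion before PPADS and another at a fresh site afterwards. Run some pairs without drug to reveal order effects.

Then exploit your patchy transduction. Stain for GFP and outline expressing cells separately from their non-expressing neighbours. After background correction, subtract each region's 30-second prelesion mean. Compare these absolute changes, because dividing by a faint baseline exaggerates them.

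Claim calcium where the rise respects transduced cell borders and where both the rise and its suppression clearly exceed those in uninjected tissue. The effect is poorly characterised across instruments, so until you have checked yours, write "PPADS-sensitive fluorescence increase".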